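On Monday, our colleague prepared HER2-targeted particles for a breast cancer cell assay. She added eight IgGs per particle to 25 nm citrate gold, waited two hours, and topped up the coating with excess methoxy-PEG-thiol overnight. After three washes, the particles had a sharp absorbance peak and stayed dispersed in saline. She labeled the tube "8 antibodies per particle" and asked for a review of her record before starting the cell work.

The label is unsupported, because gold coated only with PEG would also pass these checks. Overnight exposure to excess thiol, followed by washing, can reduce adsorbed antibody to undetectable levels. Adding it first and below saturation does not ensure that it stays. The essential correction is to anchor it through a sulfur-terminated linker, which should preserve roughly half the input.

1. React the IgG with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 linkers per antibody, in HEPES-buffered saline, pH 8.6, overnight at 4 °C.
2. Combine it with bare gold for two hours at 4 °C. Begin near 10 IgGs per particle and titrate to avoid aggregation.
3. Backfill with excess 5 kDa methoxy-PEG-thiol overnight at 4 °C, then wash by centrifugation.
4. Take unmodified IgG through the same treatment as a control.
5. Find the washed particles' molarity by dividing their absorbance at 450 nm, in a 1 cm cell, by 1.1 × 10⁹. Multiply by the sample volume in liters to obtain moles.
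6. Release the protein with DTT, heat with SDS at 95 °C for 15 minutes, and spin out the gold.
7. Run the supernatant on SDS-PAGE with a fluorescent stain, allowing for about 1.2 µg of linked IgG per 10¹² particles. PEG shifts the bands, so include both PEGylated and unmodified standards.
8. Calculate antibodies per particle as (protein mass / protein molar mass) / moles of particles. Report an empty lane as an upper bound set by the faintest visible standard.

The evidence for this loss is limited and varies between laboratories, and displacement is only its likely explanation. Her control will show whether it happens with this antibody. She should measure every batch and confirm binding on HER2-positive cells against PEG-only particles, since capture of soluble receptor can make a weak binder look good.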